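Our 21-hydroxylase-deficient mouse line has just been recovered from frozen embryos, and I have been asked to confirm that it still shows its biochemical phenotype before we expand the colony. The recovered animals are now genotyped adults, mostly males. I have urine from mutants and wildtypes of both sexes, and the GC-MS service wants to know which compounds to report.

I'll request tetrahydroprogesterone carrying three additional hydroxyls, tentatively 6, 11 and 16, which marks mutants of either sex. Without adrenal CYP17A1, mice accumulate progesterone, and they hydroxylate it beyond what a human panel anticipates. The service should therefore compare full scans within each sex, seeking a mutant-enriched methyloxime-trimethylsilyl derivative of calculated mass 683. Its spectrum and retention index must distinguish it from tetrahydrocortisol. Missing tetrahydrocorticosterone would prove nothing in my males, as it is undetectable in normal males too. Since the evidence covers only one line, I'll cross-check with plasma progesterone.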